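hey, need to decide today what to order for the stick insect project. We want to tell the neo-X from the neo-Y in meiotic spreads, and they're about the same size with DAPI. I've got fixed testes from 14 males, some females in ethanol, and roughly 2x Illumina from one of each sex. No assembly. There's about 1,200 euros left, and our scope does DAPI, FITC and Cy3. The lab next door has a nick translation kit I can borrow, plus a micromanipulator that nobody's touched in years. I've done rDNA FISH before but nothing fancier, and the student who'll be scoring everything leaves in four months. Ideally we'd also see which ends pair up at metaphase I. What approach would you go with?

I'd try comparative genomic hybridization, which needs no assembly. Order green and Cy3 dUTPs, plus a Cy3 insect telomere oligo as a control. Nick translate male and female DNA in different colours, checking first that the female DNA is intact. Use about 500 ng of each per slide with tenfold unlabelled, sheared female competitor, and hybridize for three days. The neo-Y should look male-biased.

A young neo-Y may show nothing, so run your reads through RepeatExplorer2 now and reserve 400 euros for labelled oligos. Split them between male-enriched satellites and highly or moderately abundant ones regardless of sex bias, since equal amounts can occupy different positions on X and Y. Those are easier to score, and any signal nearer one end tells you which ends pair at metaphase I. Check each in several males, because apparent enrichment can be one animal's autosomal polymorphism.

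Try your rDNA probe this week, since it might already provide that landmark. Skip microdissection, which could eat all four months.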